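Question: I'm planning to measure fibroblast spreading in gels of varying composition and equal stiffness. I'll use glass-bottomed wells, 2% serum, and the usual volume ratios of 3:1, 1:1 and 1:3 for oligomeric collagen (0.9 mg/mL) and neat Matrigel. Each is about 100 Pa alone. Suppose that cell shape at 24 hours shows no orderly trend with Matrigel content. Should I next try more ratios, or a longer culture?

Best answer: Look at how the series is built. Every addition of one scaffold takes away some of the other. Because the rigidity of a mesh depends steeply on how much material it contains, the departing scaffold can lose its strength well before the arriving one has much to offer.

At 1:1, your fibroblasts have only 0.45 mg/mL collagen to pull on, in half-strength Matrigel. At 1:3 they have 0.23 mg/mL. Ligand content moves steadily in one direction while stiffness goes down and comes back, so an untidy curve could make you dismiss a real ligand effect. Neither extra ratios nor extra days would separate the two.

With these stocks, expect stiffness to survive about 25% Matrigel, but to drop below either pure gel at 50–75%. Dilution and lost fibril connections probably outweigh any reinforcement, though the evidence is thin and the dip may shift with your reagents.

Your next experiment should therefore be on the gels. Measure the storage modulus of every blend in triplicate, from one Matrigel lot, after 30 minutes at 37 °C. Examine fibril length and branching by confocal reflection, beside collagen diluted equally with buffer. Then remake the blends from concentrated collagen at a fixed final 0.9 mg/mL, and check them for stiffening before adding cells.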